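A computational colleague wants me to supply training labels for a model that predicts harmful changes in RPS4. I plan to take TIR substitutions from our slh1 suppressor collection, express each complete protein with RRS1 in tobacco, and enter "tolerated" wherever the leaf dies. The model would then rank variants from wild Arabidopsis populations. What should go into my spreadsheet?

One column would teach the model that A38V and L101F are harmless. Both come from suppressed plants and support death in the full-length pair, yet both eliminate killing by the isolated TIR domain.

I will also test each change in GFP-tagged residues 1–250 without partner or effector, beside wild type, blotting at two days and scoring at three. Fragment-only failures with normal accumulation get the label "isolated domain loses autoactivity", since harm to the whole receptor is unproven. I will supply both columns and keep those variants out of the tolerated class.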